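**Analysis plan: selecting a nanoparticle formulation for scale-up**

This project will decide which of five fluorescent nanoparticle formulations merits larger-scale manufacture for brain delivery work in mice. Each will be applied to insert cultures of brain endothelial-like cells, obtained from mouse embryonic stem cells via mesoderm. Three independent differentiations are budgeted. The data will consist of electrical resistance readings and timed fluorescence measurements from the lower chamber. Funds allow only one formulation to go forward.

The customary design measures transport two days after seeding, as in many human stem-cell models, but these mouse monolayers are still immature at that point. Passage through gaps could reward a particle merely for being small and misdirect the manufacturing budget. We will therefore analyse only transport measured on the resistance plateau.

**Culture.** Twelve-well PET inserts with 1 µm pores will receive 80 µg/mL collagen IV and 20 µg/mL fibronectin, because laminin-511 can be expected to halve resistance. Strained cells will be seeded on day 0 at 1 × 10⁶/cm² in mouse brain endothelial medium with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid. The lower compartment will hold equal volumes of endothelial and astrocyte-conditioned media, supplemented with bFGF, retinoic acid, 1.4 µM hydrocortisone and, initially, 10 µM Y-27632. Media will be renewed daily with retinoic acid throughout.

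**Timing and eligibility.** TEER, defined as (insert resistance − blank resistance) × area, will be recorded daily. We anticipate a plateau of roughly 350–400 Ω·cm². Dosing is scheduled for day 7 or 8 and may move within days 5–10 to match each batch. Inserts below 300 Ω·cm² at dosing will be excluded. Low values on days 2–3 will not disqualify a batch.

**Endpoint.** Papp will equal the receiver accumulation rate divided by the product of area and donor concentration. Cell-free filters will supply Pblank for each formulation, giving 1/Pe = 1/Papp − 1/Pblank. Fluorescein Pe should lie near 2 × 10⁻⁵ cm/min.

**Decision.** Formulations will be ranked by Pe relative to size-matched, non-transported particles, with differentiation as the unit of replication. A candidate must exceed its control in every batch.

**Limitations.** The culture targets derive from one line, so a preliminary TEER time course, including laminin-211, will check them in ours. The cutoff is borrowed from antibody assays. Because the cells are partly epithelial, the leading formulation will require in vivo confirmation before scale-up.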